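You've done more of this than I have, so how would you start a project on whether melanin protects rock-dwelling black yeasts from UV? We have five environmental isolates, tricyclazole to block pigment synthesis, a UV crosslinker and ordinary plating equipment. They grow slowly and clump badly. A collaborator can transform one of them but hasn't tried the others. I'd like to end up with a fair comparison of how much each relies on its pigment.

I'd compare UV survival curves with and without tricyclazole, sorting out the clumping first because buried cells are shielded.

- Try 5 to 50 µg/mL tricyclazole against solvent controls, choosing the lowest dose that maximally lightens each isolate without slowing growth.
- Vortex cultures of matched growth stage with glass beads in 0.05% Tween 80, filter, and check for single cells.
- Plate without drug and irradiate with lids off, piloting 0 to 2,000 J/m². Incubate in darkness to prevent photorepair, and count for three to four weeks.
- Compare each isolate's pigmented-to-pale ratio of doses giving 10% survival, across three independent cultures. Inhibition may be incomplete in some isolates, so measure residual melanin before reading a small ratio as low reliance.

Have your collaborator delete the melanin polyketide synthase, ideally in the weakest responder too. Tricyclazole should add nothing in the mutant, and a mutant more UV sensitive than its treated parent suggests the drug understates reliance. Most crosslinkers emit UVC, so use UVB tubes for claims about sunlight.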